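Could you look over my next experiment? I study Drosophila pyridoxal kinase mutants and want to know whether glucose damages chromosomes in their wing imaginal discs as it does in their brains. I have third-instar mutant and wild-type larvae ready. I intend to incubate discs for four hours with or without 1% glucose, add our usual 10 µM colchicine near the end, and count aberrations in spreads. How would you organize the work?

First find out whether colchicine actually arrests your discs. In brains of this mutant, glucose leaves around four in ten mitotic cells with spindles despite the drug, and some enter anaphase. Controls lose their spindles, so treating everything alike may shortchange your most interesting group of metaphases. Tyrosine removes about half of that resistance, but the evidence covers only one allele in brains.

1. Pilot all four combinations of genotype and glucose, with 90 minutes of colchicine. Immunostain for tubulin, divide spindle-bearing mitotic cells by all mitotic cells, and note any anaphases. If spindles disappear in every group, keep your original medium.
2. If they survive, repeat the pilot with 1.7 mM tyrosine (0.31 mg/mL). Dissolve it directly in warm 0.7% NaCl and let this cool before adding 10% fetal bovine serum. Adopt it if spindle retention falls, without expecting complete arrest.
3. For the main experiment, give all four groups the same chosen medium from the outset. Incubate in 2 mL at 25°C.
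4. At 2.5 hours, bring each dish to 10 µM colchicine. At four hours, proceed to hypotonic treatment, fixation and spreading.
5. Aim for 800 metaphases from at least eight larvae per group. Calculate 100 × aberrations / metaphases for each larva. If fragmentation makes individual lesions uncountable, use the percentage of damaged cells for every group.
6. If you adopt tyrosine, also score glucose-treated mutant discs without it. It has no detectable effect on brain breakage, but you need to establish that for discs.

Do not improve arrest by supplying the missing pyridoxal phosphate. At 1 mM it helps about as much as tyrosine in brains, but it also suppresses the damage you want to measure, so it belongs in a separate rescue dish. I would not rely on extra colchicine either, since higher doses and longer exposures remain untested.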